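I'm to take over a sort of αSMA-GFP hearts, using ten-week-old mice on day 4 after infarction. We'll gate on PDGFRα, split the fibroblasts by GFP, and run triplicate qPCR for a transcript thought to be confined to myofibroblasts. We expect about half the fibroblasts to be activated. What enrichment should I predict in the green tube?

My instinct says enormous, but that assumes that one readout tracks another in every cell. When it doesn't, the bins are mixtures and their differences contract. I know this from transfecting several plasmids together, where counting by one marker includes cells that lack another and understates output per cell.

My mixture would be the dark tube. Myofibroblasts there would supply the transcript, and I might wrongly call it nonspecific.

For this line on day 4, almost nine tenths of green cells have αSMA, but only a fifth of αSMA-positive cells are green, probably because the reporter runs behind. That makes my dark tube about 45% myofibroblasts. If green and dark myofibroblasts express the transcript equally, I should expect just twofold enrichment, even with perfect specificity.

I need a real αSMA-negative comparator. I'll propose sorting fixed cells on αSMA antibody, with RNase inhibitors and a trial extraction. The fallback is day 10, when purity and sensitivity are both over 90%, confirmed first by co-staining.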